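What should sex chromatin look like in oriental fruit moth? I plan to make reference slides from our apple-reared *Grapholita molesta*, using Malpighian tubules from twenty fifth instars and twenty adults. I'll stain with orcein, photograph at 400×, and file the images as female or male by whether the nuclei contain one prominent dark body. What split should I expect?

Best answer: Your filing rule asks a marker to keep one appearance at different ages. Structures inside cells can shrink or break up during development, and when they do, their bearers get sorted with the individuals that never had them.

Here the marker is a clump of W chromosome copies, and everything that fails your description goes into the male folder. Expect that folder to be too full. In *G. molesta* females, the body is clear in third instars, relatively small in fifth instars and fragmented in adults. Nobody can give you a standard percentage for the resulting mistakes. In its relative *Lobesia botrana*, the fifth-instar body can vanish altogether, so even a beautifully stained negative does not establish a male.

Make your main reference set from third instars, briefly fixing the tubules in Carnoy before staining with 1.5% lactic acetic orcein. If you want the older stages too, label the larvae by their testes or ovaries and the adults by their genitalia. Examine many nuclei from each, accept a consistent body as female however small it is, and expect several small bodies in adult females.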